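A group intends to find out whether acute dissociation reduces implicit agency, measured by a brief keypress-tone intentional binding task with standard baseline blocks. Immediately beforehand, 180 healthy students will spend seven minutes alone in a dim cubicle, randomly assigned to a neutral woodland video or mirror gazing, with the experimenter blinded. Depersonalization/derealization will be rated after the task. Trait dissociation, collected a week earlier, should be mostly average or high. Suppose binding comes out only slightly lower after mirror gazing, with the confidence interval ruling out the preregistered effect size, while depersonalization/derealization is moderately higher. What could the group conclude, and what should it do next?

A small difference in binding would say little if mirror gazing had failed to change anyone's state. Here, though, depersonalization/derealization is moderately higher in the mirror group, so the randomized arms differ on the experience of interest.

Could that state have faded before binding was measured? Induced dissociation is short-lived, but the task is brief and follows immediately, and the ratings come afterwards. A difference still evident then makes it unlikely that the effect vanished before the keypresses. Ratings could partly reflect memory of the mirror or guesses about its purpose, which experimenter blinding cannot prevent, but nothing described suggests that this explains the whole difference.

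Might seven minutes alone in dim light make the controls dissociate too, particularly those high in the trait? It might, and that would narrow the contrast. Could the existing data exclude this? With one rating taken at the end, an unchanged video group cannot be distinguished from one that also became detached. Binding might have fallen in both arms, and the interval bounds only the difference between them. No further argument will establish where the controls started.

Here the relevant knowledge is empirical. A neutral nature video watched alone in dim light can act as a mild induction for average and high dissociators, possibly because the viewing is passive and immersive. Reading a factual article appears to leave depersonalization/derealization largely unchanged, though absorption can still rise. There is some evidence, far from firm, that the binding gap is larger against reading.

The group can conclude that mirror gazing differs little from this video in binding, but not that dissociation leaves agency intact. It should retest mirror gazing against seven minutes of reading a neutral factual article, matching the cubicle and lighting. It should also rate depersonalization/derealization before and after that period and after the task, and confirm that the readers remain stable before interpreting another small difference.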